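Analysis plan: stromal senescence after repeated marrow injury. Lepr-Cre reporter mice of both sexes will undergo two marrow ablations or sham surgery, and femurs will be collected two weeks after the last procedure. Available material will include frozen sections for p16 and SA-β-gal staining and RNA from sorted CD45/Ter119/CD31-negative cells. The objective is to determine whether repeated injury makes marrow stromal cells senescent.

The primary outcome will be the marker-positive rate within perilipin-negative, LepR-positive reporter cells. A pooled reporter count is unsuitable because repeated injury drives stroma to become adipocytes, which retain the label and are expected to carry most of the signal.

Each marker will be co-stained with perilipin and LepR antibodies, and positive nuclei will be assigned to cells in z-stacks. Reporter cells will be classified as adipocytes, stroma or other. For each mouse and class, we will record total cells (N) and positive cells (P) per marrow area, then calculate the rate, P/N, and the share of signal, P/ΣP.

Both N and rate will be compared with sham values within each sex. More adipocytes at an unchanged rate will be reported as altered composition. Any claim of increased stromal senescence will require at least a higher stromal rate.

Sorted-cell qPCR will not determine attribution, since that fraction is mixed and loses most mature adipocytes. Because the expectation of adipocyte predominance rests on limited evidence, our conclusion will follow the measured shares.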